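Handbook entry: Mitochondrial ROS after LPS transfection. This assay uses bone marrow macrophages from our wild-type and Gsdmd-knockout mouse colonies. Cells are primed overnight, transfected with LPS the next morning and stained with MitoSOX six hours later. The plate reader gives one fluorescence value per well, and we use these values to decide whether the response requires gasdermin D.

1. Run both genotypes, stimulated and unstimulated, with and without 5 mM glycine. Wild-type cells otherwise burst and take their signal with them. Glycine prevents bursting but leaves gasdermin pores working.
2. Add it an hour before transfection and to every later solution, because protection washes out.
3. Before staining, confirm that glycine lowers wild-type lactate dehydrogenase release to knockout levels, since protection needs validating for this trigger. If it does not, shorten or weaken stimulation.
4. Compare blank-corrected fold changes over matching unstimulated wells. A wild-type excess emerging with glycine indicates ROS that lysis concealed.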